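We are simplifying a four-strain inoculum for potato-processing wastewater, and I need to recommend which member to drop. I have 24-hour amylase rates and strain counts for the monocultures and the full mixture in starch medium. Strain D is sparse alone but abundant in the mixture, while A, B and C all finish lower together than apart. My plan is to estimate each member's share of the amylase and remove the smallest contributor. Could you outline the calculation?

What stands out is that none of your strains has been assayed alone at the density it reaches in the mixture. Amylase can saturate with population size. Scaling by activity per cell could therefore inflate D's share and shrink those of A, B and C, which may produce almost as much despite their decline. You could discard a major producer.

First, keep the measurements as rates and mix monoculture supernatants to see that they add, allowing for dilution. If the enzymes act synergistically or degrade each other, shares cannot be assigned this way.

Put most of your effort into growing each of the four alone to final densities that bracket both of its counts. Use the same starting starch and 24-hour harvest throughout. For D, add graded amounts of partners' spent medium, from roughly 1:40 to 1:10 initially. Pass it through a 30 kDa ultrafilter, suitable for amylases above 50 kDa, and check that it has no activity. Media from A, B and C should place D on one curve. Otherwise its count alone cannot predict its output.

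Fit each strain with V(n) = un/(K + n), where u is maximum activity and K is the half-saturation density. Compare a straight line through the origin, as the evidence for saturation covers few organisms and conditions. Each curve's value at the mixture count is that strain's expected contribution.

Add these values to get P. Repeat at monoculture counts to get S, and check it against your summed monoculture rates. Keep this simple sum beside P, since it may predict equally well and suffices if all four stay saturated.

For measured mixture activity O, report P − S as the growth effect and O − P as apparent altered secretion, propagating count and fit errors. They may offset each other. A large remainder, whether from regulation or calibration error, makes the shares doubtful, particularly D's.

Finally, grow your proposed three-strain mixture before committing, because the smallest producer may be the one supporting D.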